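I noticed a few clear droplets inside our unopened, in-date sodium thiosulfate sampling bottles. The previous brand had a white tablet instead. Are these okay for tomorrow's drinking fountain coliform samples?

Yes, they should be fine. Some manufacturers add sodium thiosulfate as a solution instead of a tablet, and it shows up as a few clear droplets. It neutralizes chlorine the same way, so if the seals are intact, use them as usual. Just don't rinse or shake out the droplets, and fill to the 100 mL line without overflowing.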